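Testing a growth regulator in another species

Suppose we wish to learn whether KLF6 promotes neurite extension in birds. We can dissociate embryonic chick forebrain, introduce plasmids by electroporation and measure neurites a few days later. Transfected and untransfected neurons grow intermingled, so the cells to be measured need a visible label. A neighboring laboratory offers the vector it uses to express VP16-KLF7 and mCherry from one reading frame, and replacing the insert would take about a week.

The borrowed vector is attractive because its 2A peptide yields two proteins from one message. However, related proteins need not tolerate the same design. VP16-KLF7 works ahead of 2A-mCherry, whereas KLF6 can forfeit most of its growth effect there. We might then mistake a weak construct for a species difference. The essential precaution is to express KLF6 untagged and supply the label separately.

1. Clone wildtype KLF6, including its stop codon, behind a CMV promoter. No VP16 domain is required.
2. Build a matching control that carries an inert gene such as EBFP.
3. Combine four parts of either plasmid with one part EGFP plasmid, holding total DNA equal. Expect about nine in ten green cells to express both. The rest dilute the effect only slightly.
4. Include a stage at which baseline growth is modest. In rat cortex this means about postnatal day 7, but a suitable chick stage must be found by testing.
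5. Fix after two to three days and stain for βIII-tubulin. Trace at least 200 EGFP-positive neurons in each condition.
6. Immunostain to verify raised KLF6 in green cells, and adjust the plasmid ratio if overlap is poor.
7. Compare culture means from at least three independent preparations.

If later work requires a linked reporter, run it beside the untagged gene and calculate from mean lengths:

Retained activity = (linked − control)/(untagged − control).

The ratio is meaningful only when the untagged gene has a clear effect, and it should be close to one before the linked construct is accepted. Bright cells and a correctly sized western band cannot replace this check. Any negative result from tagged KLF6 deserves an untagged retest.

The evidence for the loss is narrow, covering one configuration in rat neurons, and its cause is unresolved. It does not tell us how reporter-first or IRES designs behave. Many proteins tolerate 2A, and constructs already shown to function can stay in use.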